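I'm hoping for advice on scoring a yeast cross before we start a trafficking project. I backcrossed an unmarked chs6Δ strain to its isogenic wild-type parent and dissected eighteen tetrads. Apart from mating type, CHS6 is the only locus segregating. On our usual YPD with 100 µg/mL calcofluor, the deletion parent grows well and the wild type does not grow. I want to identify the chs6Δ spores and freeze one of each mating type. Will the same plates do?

Yes, they will. High-dose YPD becomes unreliable when you ask whether a second trafficking mutation has put a little chitin back into a resistant strain. That mutation can cause dye sensitivity through unrelated defects, while a lower dose on YPD can miss partial restoration. That question calls for neutral-buffered synthetic complete medium at about 50 µg/mL.

In your cross, CHS6 is the only segregating locus that affects the test. Every spore should behave like one parent or the other, and your plates already separate the parents cleanly.

Suspend each spore colony to a similar density and spot it on YPD with and without 100 µg/mL calcofluor, including both parents on each plate. Incubate at 30°C and read on days two and three. Call spores that grow on both plates chs6Δ, and those that grow only without dye CHS6. Complete tetrads should give two of each, so restreak and retest any that do not. Then determine mating types, verify the deletion by PCR in your two chosen strains, and freeze them.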